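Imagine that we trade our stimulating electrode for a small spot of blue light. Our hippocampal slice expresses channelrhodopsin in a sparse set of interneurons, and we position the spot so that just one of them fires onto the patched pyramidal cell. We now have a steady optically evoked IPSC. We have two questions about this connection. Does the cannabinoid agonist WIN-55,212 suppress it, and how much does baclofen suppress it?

You may have heard that WIN never washes out. That reputation comes from long applications, and a yes-or-no answer needs no plateau. Give 1 µM for only 2 minutes, with your submerged 300 µm slice at 32 °C and the bath running at 10-12 ml/min. Look for an average drop of around 40%. Then rinse for about 5 minutes, skipping the antagonist, which would leave receptors occupied. Once the amplitude holds at baseline, add baclofen. Support for this is slim and comes from electrical stimulation, so confirm recovery with light first.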